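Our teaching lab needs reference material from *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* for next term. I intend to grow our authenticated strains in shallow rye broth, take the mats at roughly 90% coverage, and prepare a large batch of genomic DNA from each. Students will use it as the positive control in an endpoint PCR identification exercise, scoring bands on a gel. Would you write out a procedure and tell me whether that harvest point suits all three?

That harvest point suits all three. By then the mats will have used nearly all the broth's free amino acids, although they will still be gaining mass. This would matter if your students were comparing transcripts or nitrate metabolism and treating the tissue as well fed. In that case, you would harvest near 20% coverage and check each culture's spent broth. Your product is genomic DNA for identification, and the target sequences are the same at either stage. You can take large mats and enjoy the extra material.

1. Work out how much DNA you need by multiplying the number of control reactions by the template per reaction. Add a generous margin for repeats.
2. Start several dishes per strain from plugs of clean, growing cultures, following your usual containment rules. Handle one species at a time.
3. Incubate under your normal conditions and judge coverage by eye. Expect *Py. ultimum* to be ready first and *Ph. mirabilis* last. Discard any visibly contaminated dishes.
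4. Lift each mat, cut away the agar plug, rinse with sterile water and blot well. Freeze the tissue until all three species are ready.
5. Grind the frozen tissue with separate clean equipment for each species. Extract with your usual plant or fungal DNA kit, dividing large mats among columns to avoid overloading. Carry a blank through the extraction.
6. Measure the DNA concentration, pool preparations from the same strain, and dilute to the working concentration in your PCR protocol.
7. Run the class PCR on each stock, the extraction blank and a no-template control. Accept stocks that give the expected bands while both negative controls stay clear.
8. Freeze the DNA in single-session aliquots, stored away from amplified products, and autoclave the culture waste.

There is no need to analyze the broth or match the species by nutritional stage. Harvest at about 90% coverage as you intended.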